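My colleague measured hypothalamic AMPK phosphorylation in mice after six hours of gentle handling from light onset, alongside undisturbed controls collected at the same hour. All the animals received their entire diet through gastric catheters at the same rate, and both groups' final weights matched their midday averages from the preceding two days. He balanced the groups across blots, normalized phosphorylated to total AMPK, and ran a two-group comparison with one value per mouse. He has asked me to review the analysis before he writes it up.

The comparison is appropriate. AMPK senses energy status, so I considered whether nutrition could explain a difference. That becomes a concern when wakeful mice eat more than controls, or when they lose weight, which can reach about 5% in six hours even with free chow. These responses are inconsistent between laboratories and should be checked in any new setup.

Here the pumps fixed intake, so neither group could eat extra. Equal delivery would not have settled the matter if the handled mice had become lighter. In that case I would have requested supplementation or a food-restricted group allowed to sleep. However, both groups stayed at their own baseline weights for that hour, which leaves no loss to prevent or reproduce.

He should keep the two groups and write up the analysis as it stands. The figure should show individual mice and the estimated difference with its confidence interval. The methods should give the infusion rate and body weights, and the discussion should carry the customary acknowledgment that gentle handling involves some stress as well as wakefulness.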